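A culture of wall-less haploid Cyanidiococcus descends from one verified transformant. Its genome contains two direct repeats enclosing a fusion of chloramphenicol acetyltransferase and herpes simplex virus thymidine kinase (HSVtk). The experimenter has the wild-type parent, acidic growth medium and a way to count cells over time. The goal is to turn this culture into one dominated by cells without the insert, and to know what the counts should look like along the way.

The counts arise from two populations. Most cells retain the cassette, while a few have lost it through recombination between the repeats. Call their starting numbers M and R, and their net growth rates under treatment m and r. While growth is exponential, the living total is

N(t) = M exp(mt) + R exp(rt).

The ratio of recombinants to carriers is therefore (R/M) exp[(r − m)t]. Because R/M is tiny, recombinants take over before the culture saturates only if m is far below r. Ideally m is negative, meaning that carriers die.

The drug sets m. Ganciclovir is the conventional choice and succeeds in *Galdieria*, yet in *Cyanidiococcus* it lowers m only slightly, so the flask fills with carriers. By contrast, 5-fluoro-2′-deoxyuridine (5-FdU) makes m negative, because HSVtk converts it to the thymidylate synthase inhibitor 5-FdUMP. The procedure follows from this.

1. Transfer cells to acidic liquid medium without chloramphenicol. Recombinants have lost their resistance, and r must stay positive.
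2. Add 5-FdU to 10 µg/mL, about 41 µM. Do not confuse it with 5-fluorouracil or 5-fluoroorotic acid.
3. Grow the transformant and wild type both treated and untreated. Treated wild type stands in for the recombinants.
4. At day 7, look for death of most carriers and survival of wild type. With a new strain or medium, use twofold dose steps to find this separation. If m stays positive at every dose, try a different HSVtk substrate.
5. Continue to about day 21. The first term collapses before the second becomes visible, so the culture looks dead before it recovers.
6. Isolate clones. HSVtk mutants would follow the same curve as recombinants, so verify loss with flanking and cassette-specific PCR and renewed chloramphenicol sensitivity.

The dose and days come from one haploid background, so let your controls confirm them. They are not established for walled diploids or *Cyanidium*.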